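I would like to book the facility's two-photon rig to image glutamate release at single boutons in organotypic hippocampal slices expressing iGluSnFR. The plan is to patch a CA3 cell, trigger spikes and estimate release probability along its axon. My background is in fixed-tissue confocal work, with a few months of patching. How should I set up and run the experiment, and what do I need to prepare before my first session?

I'd express iGluSnFR sparsely with a red cell fill, patch a labelled CA3 cell, and image one bouton at a time, counting successes and failures after single spikes.

Before booking, arrange laser training and confirm that the rig has patching equipment, heated perfusion and scans triggered by your acquisition software. Use the first session just to practise tracing axons.

- Electroporate a few CA3 cells with the sensor and tdTomato about two to four days ahead. iGluSnFR3 is a good choice. Sparse AAV is easier but takes longer and complicates tracing.
- Record at 32 to 34 °C with K-gluconate internal and ACSF containing 2 mM calcium and 1 mM magnesium.
- Excite at about 950 to 980 nm, using the lowest workable power. Map the axon in red before patching to limit washout.
- Evoke spikes with 2 to 5 ms current pulses and scan at 500 Hz or faster. Line scans are simplest, while spirals tolerate drift better.
- Collect 50 to 100 trials per bouton, 10 seconds apart, interleaving blank trials and refocusing regularly.

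Release probability is the fraction of trials exceeding a threshold set from the blanks, typically two to three standard deviations. Expect only a few boutons per cell. Finish with paired pulses or 4 mM calcium to confirm that quiet boutons can respond and that successes separate clearly from noise.

Patch with light pressure and few approaches, since ATP and GTP spilled from the pipette may suppress local CA3 transmission. Whether this lowers release in cultures is uncertain. If boutons within CA3 are unexpectedly quiet, compare with ATP/GTP-free internal in separate slices, watching for rundown.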